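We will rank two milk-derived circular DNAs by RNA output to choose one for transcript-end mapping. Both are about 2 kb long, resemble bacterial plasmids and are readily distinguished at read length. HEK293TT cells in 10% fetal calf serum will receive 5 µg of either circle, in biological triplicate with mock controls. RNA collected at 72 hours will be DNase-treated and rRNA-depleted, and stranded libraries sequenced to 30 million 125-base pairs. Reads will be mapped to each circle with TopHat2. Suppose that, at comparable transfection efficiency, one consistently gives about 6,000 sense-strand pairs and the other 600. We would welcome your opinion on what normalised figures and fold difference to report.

Each read pair represents one library fragment, so counts are normalised for sequencing depth and target length. Taking 30 million pairs as the denominator, report about 200 versus 20 pairs per million, or 100 versus 10 FPKM over 2 kb. This is a tenfold difference in steady-state RNA (log₂ about 3.3). Use each library's actual mapped total for the final figures and show the replicate spread.

Related host transcripts could in principle map to the circles, but human RNA is unlikely to match plasmid-like sequences over 125 bases, and the mocks would reveal any such background. Take the 6,000-pair circle forward for transcript-end mapping.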